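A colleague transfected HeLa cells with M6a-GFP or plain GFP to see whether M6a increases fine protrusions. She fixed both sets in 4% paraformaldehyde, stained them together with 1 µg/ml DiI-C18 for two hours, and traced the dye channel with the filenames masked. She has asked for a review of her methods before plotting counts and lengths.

Masking and matched staining cannot reveal tubules that DiI fails to fill. Her M6a counts and lengths may be selectively low, by an unknown amount that she can estimate by retracing those cells in GFP.

She should repeat the comparison in the GFP channel, replacing plain GFP with a GFP-tagged, non-tubulating surface membrane protein. Red constructs plus NBD-C6-sphingomyelin, which marks tips better, are another option.

Either way, fixation may have removed or shortened protrusions. She should compare live and fixed tag tracings for both constructs, and report live measurements if counts or lengths fall.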